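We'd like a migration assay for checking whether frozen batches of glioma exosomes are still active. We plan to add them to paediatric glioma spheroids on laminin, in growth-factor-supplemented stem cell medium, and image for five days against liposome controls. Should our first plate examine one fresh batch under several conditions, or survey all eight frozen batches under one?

Your test cells manufacture the very sort of material you're testing, and a detector that stimulates itself can be nearly blind to more. In brain slices, receptors can retreat into neurons before any drug is applied, probably driven by peptide released during cutting, so the drug looks weak.

Your spheroids' exosomes, together with the growth factors, may similarly saturate migration, and you could throw away good batches as dead.

Start with the single batch, and make it a rescue assay. Find a GW4869 dose, trying 10–20 µM, that cuts recipient vesicle release without harming viability over five days. Run inhibitor and matched DMSO, each with liposomes or exosomes at 10 µg/mL protein every 48 hours. If fresh exosomes restore some migration under continuous inhibition, score the frozen batches by that recovery.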